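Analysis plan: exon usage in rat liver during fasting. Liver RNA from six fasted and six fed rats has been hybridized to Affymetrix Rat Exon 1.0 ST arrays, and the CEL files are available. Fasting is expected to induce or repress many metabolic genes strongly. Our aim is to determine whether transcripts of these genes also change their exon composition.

Exon and gene signals will both be summarized with RMA. We will not pair PLIER exons with IterPLIER genes, because the latter's larger fold changes make exons seem skipped in induced genes and included in repressed genes. For detected exons, log2 exon minus log2 gene signal will be calculated per rat and compared between groups. The group difference, or splicing index, will be plotted against log2 gene fold change, with a correlation near zero expected. A clear negative trend will prompt a review of summarization before any calls are interpreted.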